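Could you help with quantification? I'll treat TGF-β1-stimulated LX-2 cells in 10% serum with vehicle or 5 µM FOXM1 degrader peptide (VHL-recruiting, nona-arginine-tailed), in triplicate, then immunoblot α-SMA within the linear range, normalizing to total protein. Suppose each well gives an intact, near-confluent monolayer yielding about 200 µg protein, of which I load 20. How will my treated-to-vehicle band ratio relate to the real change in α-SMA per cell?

Let's write down what we measure. Each lane holds 20 of about 200 µg, or a tenth of a well, and the normalized band gives α-SMA per unit protein. To get the per-cell ratio, we multiply our band ratio by the treated-to-vehicle ratio of protein per cell.

Now suppose the blot looked perfect and our answer was wrong. Could the arginine-rich peptide have killed cells and left an unrepresentative remnant? That would take substantial loss, yet we have intact, near-confluent monolayers with equal protein yields. At 5 µM in serum, toxicity is an unlikely explanation for a sizeable drop.

The step our loading control cannot see is protein per cell. FOXM1 loss can slow division, and TGF-β1 can enlarge cells, so equal protein need not mean exactly equal numbers. But to create an apparent halving with no per-cell change, we would need half as many treated cells, each with twice the protein and covering twice the area. That would be conspicuous under the microscope. A more plausible difference of roughly 10 to 20% would put a measured 0.5 between 0.4 and 0.6.

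So we can take the band ratio as a good approximation of the change in average α-SMA per cell: a ratio of 0.5 means about half as much. Counting nuclei in parallel wells would refine that figure, but nothing here calls for a large correction.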